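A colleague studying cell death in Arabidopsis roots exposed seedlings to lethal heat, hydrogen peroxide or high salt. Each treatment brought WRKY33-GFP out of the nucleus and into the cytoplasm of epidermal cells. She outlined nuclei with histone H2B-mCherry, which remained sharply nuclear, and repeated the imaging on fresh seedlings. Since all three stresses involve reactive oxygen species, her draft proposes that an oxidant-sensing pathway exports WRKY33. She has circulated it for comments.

The images support relocation, but its specificity is untested. One stress might release WRKY33 selectively while another releases nuclear proteins broadly. Retained H2B offers little reassurance, since chromatin-bound histones can stay inside a leaky nucleus. Fresh seedlings would reproduce either kind of release, and an antioxidant that prevents death could block either.

The essential revision is to follow a comparable protein under every stress. She should pick a related WRKY of similar size that is nuclear in resting epidermal cells. If that relative is likely to share the proposed oxidant regulation, an unrelated soluble nuclear protein is the better choice. Tagging method, root zone and imaging times should match, with early frames taken before cells rupture.

She should then subtract background, integrate cytoplasmic signal (C) and nuclear signal (N), and calculate C/(C+N) for both proteins. Untreated replicates show how much this fraction ordinarily varies. Fractionating the endogenous proteins will check that the fusions represent them faithfully.

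Heat, peroxide and salt need separate conclusions. Where WRKY33 alone moves, she can report selectivity relative to the chosen protein. Where both move, she should report that release is not specific to WRKY33. A single comparison protein cannot reveal how extensive that release is or why it occurs, so any claim of leaky nuclei requires a direct test, such as an inert nuclear reporter.

Only selective conditions should feed into the pathway model. Any treatment with several components should be split into its ingredients, after which inhibitors and mutants can test the role of oxidant signaling.

Finally, if she wants to argue that cytoplasmic WRKY33 affects death, she should examine plants lacking it under each stress and attempt rescue with a version confined to the cytoplasm. This applies to nonselective conditions too, since protein can be active however it got out.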